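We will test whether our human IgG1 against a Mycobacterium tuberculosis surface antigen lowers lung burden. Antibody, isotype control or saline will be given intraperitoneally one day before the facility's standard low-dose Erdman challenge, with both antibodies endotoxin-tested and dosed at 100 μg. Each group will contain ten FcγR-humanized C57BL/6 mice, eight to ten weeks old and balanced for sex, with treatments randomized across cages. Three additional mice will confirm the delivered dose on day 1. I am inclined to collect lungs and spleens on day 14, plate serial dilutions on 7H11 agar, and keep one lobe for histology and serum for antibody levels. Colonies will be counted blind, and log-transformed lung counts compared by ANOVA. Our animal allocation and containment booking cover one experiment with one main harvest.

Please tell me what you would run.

A single harvest has to fall when the controls carry enough bacteria for a reduction to show, so it is worth asking which mice your expected growth curve comes from. Two weeks suits wild-type animals, whereas yours have had a family of immune receptors replaced. That raises a doubt without predicting any difference. It took an experiment on these mice to learn that their lung burdens can run below wild type at two weeks, even untreated, and become similar by about four. Support for this is limited, and colonies may differ. A small day-14 comparison of untreated humanized and wild-type mice would show whether yours behave this way.

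With no animals for that comparison, I would avoid the risk of a low baseline hiding protection and collect all thirty mice at three weeks. Give each group a second injection ten days after challenge to maintain exposure. Judge the result on lung counts for antibody against isotype, since spleens may still yield no colonies.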